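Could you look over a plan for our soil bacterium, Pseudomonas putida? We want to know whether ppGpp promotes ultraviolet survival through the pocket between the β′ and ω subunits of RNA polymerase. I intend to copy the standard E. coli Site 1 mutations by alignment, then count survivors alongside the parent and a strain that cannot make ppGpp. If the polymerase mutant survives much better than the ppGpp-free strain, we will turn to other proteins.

Put a binding measurement ahead of that decision. In E. coli, the allele you are copying causes fairly mild DNA damage sensitivity, perhaps because it still binds ppGpp. Yet β′ K615A I619A D622A Q623A with ω intact, called KIDQ, alters the same site and leaves cells almost as sensitive as losing ppGpp altogether. Your rule would dismiss an important site in that species.

For P. putida, purify parental and mutant polymerases and assemble elongation complexes. As a starting range, titrate 0.1–12.5 µM complex against 0.1 µM radiolabeled ppGpp and spot onto nitrocellulose. Even wild-type E. coli complexes do not saturate over this range, so weak binding can go unseen. Comparing ppGpp-induced pausing in your two enzymes gives a useful second check.

If binding persists, try replacing the residues that recognize guanine, with KIDQ as your guide, and assay that enzyme too. Then compare the parent, the verified mutant, the ppGpp-free strain and the combined mutant at doses that leave countable colonies. A site that carries most of the protection should give a mutant that approaches the null and adds nothing to it. Order the purification supplies now, and postpone the search for other proteins.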